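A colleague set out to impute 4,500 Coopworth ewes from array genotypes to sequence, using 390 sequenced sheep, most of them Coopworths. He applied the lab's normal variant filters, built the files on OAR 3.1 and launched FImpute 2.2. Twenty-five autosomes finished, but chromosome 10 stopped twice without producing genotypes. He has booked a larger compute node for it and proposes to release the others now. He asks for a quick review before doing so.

The larger node may not help. Normal filters let through regions with exceptionally many sequence variants and very few array markers, probably reflecting duplications, assembly errors or extreme polymorphism. The markers cannot resolve haplotypes there, and a single region can halt FImpute for the whole chromosome. The release should wait for these steps.

1. Plot the numbers of sequence variants and array markers in non-overlapping 1-Mb windows on every autosome. Using chromosome medians as the guide, flag sparse marker coverage, above all where variants are in excess.

2. Most importantly, cut 70–74 Mb of chromosome 10 out of the reference, the ewes' genotypes and the map. Renumber the marker indices and rerun on the same node. This is a known trouble spot for this version and assembly, but the evidence is narrow, so the rerun is the test. For any further abort, try removing the most extreme flagged block.

3. Annotate the finished chromosomes. The major histocompatibility complex, near 25–28 Mb on chromosome 20, is likely to be inaccurate, as are chromosome ends and parts of chromosomes 4, 7, 14 and 21. These can remain in the files.

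4. Cross-validate in five folds, removing sequenced Coopworths from the reference and reducing them to array density. Graph the mean correlation between real and imputed genotypes per window. The release should warn against associations wherever it falls below about 0.7 and describe the cut interval as untested.

5. Consider Eagle phasing followed by Minimac3. This costs more computation, but is likely to finish and gives slightly more accurate dosages. It will not rescue the chromosome 10 interval.

6. If he switches, he should begin by retaining variants with R² above 0.4, then calibrate that threshold by plotting cross-validated accuracy against binned R². He could lose around a third of intergenic variants and two thirds of missense variants, so anyone seeking causal mutations should inspect the rejects.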